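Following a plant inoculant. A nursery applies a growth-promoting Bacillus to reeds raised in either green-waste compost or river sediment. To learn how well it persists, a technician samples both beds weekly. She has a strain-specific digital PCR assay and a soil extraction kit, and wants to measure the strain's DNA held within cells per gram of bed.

One extraction routine may not suit both beds. Beating whole samples includes attached bacteria, yet a standard load of particles can waste more DNA than those bacteria yield. Detaching and collecting cells first can improve recovery. Restoring the solids afterwards may help with compost but almost erase the signal from sediment.

Because published experience is mixed, test each material. Seed replicates with counted, distinguishable gram-positive and gram-negative cells, then extract the washed-out cells, the residue and both together. Divide copies recovered by copies added, and exclude the residue wherever including it lowers that fraction.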